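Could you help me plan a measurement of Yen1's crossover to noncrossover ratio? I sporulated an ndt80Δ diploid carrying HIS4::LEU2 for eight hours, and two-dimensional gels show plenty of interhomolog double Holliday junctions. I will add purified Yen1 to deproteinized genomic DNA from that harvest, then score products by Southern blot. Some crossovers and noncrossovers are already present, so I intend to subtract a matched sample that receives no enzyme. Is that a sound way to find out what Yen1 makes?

Yes, it is. Subtraction becomes misleading when a nuclease is induced in living ndt80Δ cells, which keep making breaks. There the enzyme probably cuts young intermediates that would have become noncrossovers, so the control overstates the background. Your reaction uses deproteinized DNA, with no machinery to make meiotic breaks or repair them. The background is fixed and shared by both tubes, so go ahead as planned.

1. Divide one DNA preparation into equal aliquots for a starting sample, an enzyme reaction and a mock reaction. Handle them gently and avoid high temperatures, which encourage junction loss by branch migration.

2. Confirm that your Yen1 is active on a synthetic junction. Then titrate it on spare genomic DNA to find a dose that removes most junctions without degrading linear fragments.

3. Add that dose to the reaction and an equal volume of storage buffer to the mock. Incubate them together at 30 °C, taking matched samples at several times.

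4. Stop all samples identically and remove the protein under conditions that preserve junctions.

5. Digest one portion with XhoI and blot it to measure the remaining junctions. They should decline with Yen1 and remain near the starting level in the mock.

6. Digest another portion with XhoI and NgoMIV. Use a native gel, since the cleavage products contain unligated nicks. Quantify the crossover (CO) and noncrossover (NCO) bands as percentages of lane signal, using unsaturated exposures.

7. Calculate (CO with Yen1 − CO in mock)/(NCO with Yen1 − NCO in mock). Check that both differences clearly exceed the variation between duplicate lanes and that products appear as junctions disappear.

8. Repeat with DNA from independent cultures and report each ratio.

A value near one indicates little preference, while a much higher value indicates crossover bias. Your conclusion will apply to protein-free junctions at this hotspot, which may be cut differently from junctions within chromosomes.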